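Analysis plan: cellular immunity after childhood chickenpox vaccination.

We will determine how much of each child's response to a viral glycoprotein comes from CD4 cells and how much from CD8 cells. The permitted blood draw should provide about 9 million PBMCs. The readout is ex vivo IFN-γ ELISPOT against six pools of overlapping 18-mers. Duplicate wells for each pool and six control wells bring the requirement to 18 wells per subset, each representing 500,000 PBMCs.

Both assays will come from a single anti-CD8 separation. Depleting two separate aliquots and discarding the beads would require 18 million cells. However, CD8 cells still on their beads respond about as well as CD4-depleted PBMCs, with no antigen-presenting cells added, so 9 million will suffice. We will not select CD4 cells, which may yield only a third of their spots when bead-bound.

Samples will be handled as follows.

1. We will count the PBMCs (N) and adjust them to 6 million/ml in PBS with 2% serum.
2. Washed anti-CD8 Dynabeads will be added at five to ten per expected CD8 cell, followed by 20 minutes of rocking at 4°C.
3. Unbound cells will be collected on the magnet, cleared on it again, and pelleted for the CD4 assay.
4. Bound cells will be washed twice and retained with their beads for the CD8 assay.
5. Each fraction will be resuspended in N/(5 million) ml of medium, nominally 1.8 ml, and plated at 100 µl per well.
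6. Each peptide will be at a final 3.3 µg/ml in CD8 wells and 0.33 µg/ml in CD4 wells. A shared dose would bias the comparison, because the lower one can erase CD8 responses to 18-mers and the higher one may cut CD4 counts roughly threefold.
7. After 24 hours, plates will be developed and results expressed as spots per 500,000 starting PBMCs.

Support for this design comes from one laboratory and is especially slight for the CD4 losses. Before enrolment, we will therefore titrate both fractions in adult responders with matched DMSO, and compare bound CD8 cells with CD4-depleted PBMCs from equal starting numbers. Flow cytometry must show over 95% CD8 depletion. A common viral CD8 epitope pool will check peptide responsiveness, although some donors will not recognize it. Borderline CD8 results will be interpreted cautiously because sensitivity near the detection limit is uncertain.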